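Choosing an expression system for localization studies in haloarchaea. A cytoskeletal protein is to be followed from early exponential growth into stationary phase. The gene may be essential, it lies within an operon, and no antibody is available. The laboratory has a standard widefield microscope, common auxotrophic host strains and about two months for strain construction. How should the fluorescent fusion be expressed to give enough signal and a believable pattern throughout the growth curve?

I would leave the operon intact and express a tagged second copy from the operon's own promoter, on a low-copy pHV2-based plasmid with pyrE2 selection, assuming Haloferax. This avoids polar effects, tolerates a partly functional fusion and usually gives enough signal. Try both termini, using a flexible linker and a salt-tolerant fluorophore such as smRS-GFP.

Build a tryptophan-inducible version in a trpA+ host in parallel in case the level needs tuning, although induction can drift as tryptophan is consumed. Preculture without tryptophan and titrate below 0.25 mM, since stable, polymerizing fusions accumulate in stationary phase. Even mild continuous induction can then give single bright foci, and leak alone several dim spots. If plasmid levels vary too much between cells, integrate the copy at a neutral locus.

Trust the pattern if growth and shape match an empty-vector control and dim cells resemble bright ones in spot number and size at each stage. Bright foci surviving 12 to 18 hours of regrowth are probably aggregates. An anti-GFP blot checks abundance and cleavage, while untagged cells reveal stationary-phase autofluorescence.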